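Dear student,

Read hastily, an empty yeast two-hybrid plate says that two proteins don't bind. But the yeast grow only if enough bound protein accumulates, and a rapidly degraded partner probably never gets there. Slowing its destruction can uncover the interaction. Any test that needs more than the event you care about can lose real examples of it. That brings me to your project.

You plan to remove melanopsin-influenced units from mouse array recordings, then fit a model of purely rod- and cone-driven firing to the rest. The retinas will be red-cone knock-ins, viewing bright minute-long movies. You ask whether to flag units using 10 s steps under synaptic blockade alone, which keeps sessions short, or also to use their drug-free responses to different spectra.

A blocked cell must reach spike threshold, as the yeast must reach growth. Weak melanopsin currents probably fall short while still shaping normal firing. You could remove only a third of the putative melanopsin cells, probably mostly M1, and credit the others' slow responses to rods and cones. In yeast one can strengthen the missing signal. Here longer steps might help, but that is untested, so I would take your second option.

Before any drugs, interleave melanopsin-high and melanopsin-low steps, ten of each, lasting 10 s. Match them for both cone opsins and make sure both saturate rods. Flag units with a late excess to the high spectrum and no equivalent excess at onset. Findings differ among labs, so check how many of these blockade misses in your hands. The tests can pick almost entirely different cells, so exclude every unit flagged by either.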